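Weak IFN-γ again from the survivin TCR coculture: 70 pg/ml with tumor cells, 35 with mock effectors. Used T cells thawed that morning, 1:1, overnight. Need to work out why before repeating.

My best bet is that the T cells hadn't recovered from thawing. At 70 versus 35 pg/ml, I don't yet have convincing recognition, and without a positive control I can't tell whether the effectors or the targets are responsible.

I'll thaw a vial and rest it overnight at about 2 million cells/ml in 50 IU/ml IL-2, then wash and compare it with a freshly thawed vial. Using 50,000 viable TCR-positive cells per well at 1:1, I'll test medium alone, tumor, tumor pulsed with 1 µM peptide, pulsed T2 cells (assuming A2 restriction) and PMA/ionomycin, with mock effectors alongside. That should separate the causes, likeliest first:

1. The cells need recovery time. If resting restores the response, I'll make it routine and try 3:1 as well. If even rested cells respond poorly to PMA/ionomycin and the ELISA standards look normal, I need a new batch.

2. The product has suffered fratricide or expresses little TCR. Activated T cells express survivin, so they can attack one another if the donor carries the restricting allele. A good PMA response with weak responses to pulsed T2 points here. I'll check donor HLA, expansion records and TCR staining, then remake the cells in a donor lacking that allele, or enrich them if transduction was simply low.

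3. The tumor lacks enough of the right HLA. Pulsed T2 would work while pulsed tumor stays weak. I'll stain for the allele and, if it's low, pretreat with 100 U/ml IFN-γ for 48 hours, washing well and including a tumor-only well to catch carryover. If it's absent, I'll change lines.

4. Natural presentation is below this TCR's threshold. Pulsed tumor would work while unpulsed stays weak. I'll titrate peptide from 1 µM to 1 pM and try a second, unrelated HLA-matched line with more survivin, since both antigen level and cell background can limit how much of an epitope is presented.

If healthy, rested cells need high peptide doses and miss both lines, I'll move to another receptor.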